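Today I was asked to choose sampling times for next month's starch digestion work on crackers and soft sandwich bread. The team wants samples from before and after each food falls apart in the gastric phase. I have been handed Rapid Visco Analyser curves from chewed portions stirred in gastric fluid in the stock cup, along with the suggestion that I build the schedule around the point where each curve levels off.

I should repeat these runs in a baffled cup before setting any times. I will keep the standard paddle and mount three vertical plastic ribs, 1 × 1 × 50 mm, equally spaced around the wall, leaving roughly 1 mm of clearance.

My difficulty with the existing curves is that a plateau could mean either a dispersed sample or a whole bolus circling with the paddle. A smooth wall gives a sticky wad little to break against, so I could be scheduling around a breakup that never happened.

With ribs fitted, I will log every second and leave the data unsmoothed. Short spikes probably come from pieces over about 2 mm getting caught, so their disappearance suggests which food disintegrates sooner. Foods can differ by an hour or so, which may justify separate schedules.

That signal is qualitative and only lightly validated. I will check that the paddle spins freely, inspect it for clinging food, and wet-sieve neutralised digests from extra runs stopped on either side of the last spikes. Then I can propose times.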